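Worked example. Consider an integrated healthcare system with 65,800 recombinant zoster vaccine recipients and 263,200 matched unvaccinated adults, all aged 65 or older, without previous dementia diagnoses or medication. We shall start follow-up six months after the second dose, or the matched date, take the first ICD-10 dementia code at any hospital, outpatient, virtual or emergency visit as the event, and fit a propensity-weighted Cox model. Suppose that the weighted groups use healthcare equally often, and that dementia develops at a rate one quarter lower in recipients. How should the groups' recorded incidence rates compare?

I'll start with a rough true incidence of 10 cases per 1,000 person-years in unvaccinated adults, which makes 7.5 in recipients. With these cohort sizes, that means about 2,600 and 490 cases a year, so events are plentiful and the population at risk is depleted only slowly. Equal healthcare use gives both groups similar chances of diagnosis, and missing the same fraction of cases in each leaves the ratio unchanged.

What about accepting a single code? Some codes will be errors or tentative diagnoses, and these add to both groups. If I add a rough 1 to 2 false cases per 1,000 person-years, I get 8.5 against 11, or 9.5 against 12, for ratios of 0.77 to 0.79. To push the ratio to 0.90, I would need 15 false cases per 1,000, outnumbering the real ones. That seems implausible at this age, where many tentative codes mark early disease. With equal contact, I also have no good reason to expect substantially more errors in one group.

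I also wonder about timing, because dementia often takes longer than six months to reach the records. Some early events will reflect disease that began before vaccination. If the groups' true rates diverge only after vaccination, the recorded gap will take time to open fully. That would soften the early contrast without reversing it, and it matters less over several years of follow-up.

I therefore expect recorded incidence to be about a quarter lower in recipients, with a hazard ratio near 0.75, perhaps nudged towards 0.80 by false codes and diagnostic delay. The single-code definition should preserve the difference.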